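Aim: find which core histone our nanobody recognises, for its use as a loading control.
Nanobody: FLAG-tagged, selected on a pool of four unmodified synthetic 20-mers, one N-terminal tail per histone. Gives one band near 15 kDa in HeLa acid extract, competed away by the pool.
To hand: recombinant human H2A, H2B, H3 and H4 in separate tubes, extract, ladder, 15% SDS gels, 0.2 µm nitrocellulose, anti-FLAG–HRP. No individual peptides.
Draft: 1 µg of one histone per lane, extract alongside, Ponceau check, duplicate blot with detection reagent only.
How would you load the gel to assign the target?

The blot will register where FLAG-tagged nanobody sticks to denatured protein on the membrane, and you want that to name a histone. In the extract, the name would have to come from migration, which is weak evidence because H3, H2A and H2B run close together near 15 kDa. In your draft, it comes from which tube went into the lane, so those proteins never need to be resolved from one another.

The next requirement is that the recombinant proteins present the epitope. Selection used unmodified tail peptides, so the absence of mammalian modifications is appropriate, and a short linear epitope should tolerate SDS. The extract band already shows that the nanobody works on a blot, while competition by the pool ties that binding to the tails. An N-terminal tag or retained methionine could interfere if binding needs the native free end, but that would give blank recombinant lanes beside a positive extract, which you would not mistake for an assignment.

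A lane could also be negative because its protein failed to transfer. Small, basic histones make that worth considering, but you have 0.2 µm nitrocellulose, and 1 µg is readily visible with Ponceau. Direct sticking of anti-FLAG–HRP is covered by the duplicate blot. Cross-reaction between tails, such as the similar starts of H2A and H4, would be exposed by having each in its own lane, and equal masses are close enough to equal molar amounts for this comparison. Individual peptides would add little to that.

One strongly positive recombinant lane, with the other three transferred but negative and a blank detection control, would therefore identify the histone. Together with the competition you already have, it would reasonably account for the extract band too. I see no missing step in that assignment.

Load it as drafted: ladder, then 1 µg each of H2A, H2B, H3 and H4 in separate lanes, then HeLa extract, with the same set repeated for the blot receiving detection reagent only.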